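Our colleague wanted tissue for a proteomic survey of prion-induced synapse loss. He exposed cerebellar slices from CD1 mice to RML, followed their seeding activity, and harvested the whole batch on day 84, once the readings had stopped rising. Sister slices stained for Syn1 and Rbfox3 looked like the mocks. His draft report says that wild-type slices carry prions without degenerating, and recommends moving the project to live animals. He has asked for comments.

The harvest came too early to support that conclusion. Much as in the mouse itself, neurons and synapses in these slices can appear intact for about two months after prion load peaks, so normal staining at twelve weeks is expected. He should repeat the experiment with the main collections on days 140 and 168, ages that well-kept cultures can reach. Because the onset is only loosely established, he should confirm reduced staining in sister slices against mocks of the same age before sending tissue for mass spectrometry.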